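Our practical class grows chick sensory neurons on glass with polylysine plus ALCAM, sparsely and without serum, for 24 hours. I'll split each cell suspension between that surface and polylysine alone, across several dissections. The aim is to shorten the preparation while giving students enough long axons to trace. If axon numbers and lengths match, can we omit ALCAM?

**Best answer**

Embryo variation is the usual worry, but splitting each suspension takes care of it.

This does resemble comparisons in which a system furnishes its own version of an additive, making the additive look unimportant. Cells apparently shed proteins onto glass, which can conceal ALCAM's effect on axon length. That misleads you only if you infer what ALCAM itself can do. You're asking whether the class needs it, and any shed proteins will be there on class day too.

So yes, a match would justify omitting it. Labs report differing amounts of background growth, so check yours with exactly the comparison you propose. Use ordinary coated glass, and drop ALCAM if polylysine reliably gives enough axons.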